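A microbiologist would naturally assume that equal stain in two wells means equal biofilm behaviour. But I read today that the usual assay dissolves the surface ring and bottom film together. Oxygen-free respiration can thicken mainly the bottom, and a heavy ring then hides it. My note to myself is that any large, unresponsive part flattens a total.

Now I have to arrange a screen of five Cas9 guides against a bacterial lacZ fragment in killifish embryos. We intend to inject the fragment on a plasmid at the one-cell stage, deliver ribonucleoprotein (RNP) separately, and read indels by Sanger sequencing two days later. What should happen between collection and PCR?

An embryo could be my well. Nuclear plasmid, within reach of repair enzymes, would be the bottom film, and cytoplasmic plasmid would be the ring. Dissolving everything would then understate editing and cost me usable guides. Unlike a ring, though, this background is inside the cells, so I can neither score it by eye nor rinse it away.

Zebrafish plasmid seems to remain mostly unedited in the cytoplasm, and I suspect the same of killifish. I will homogenise cold, pellet at 10,000 × g, and pass the pellet twice through 1 M sucrose before digesting the nuclei with proteinase K. Following zebrafish practice, I will try twice the genomic RNP dose. With a reliable control guide, editing should be higher in nuclei than in supernatant if the suspicion holds.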